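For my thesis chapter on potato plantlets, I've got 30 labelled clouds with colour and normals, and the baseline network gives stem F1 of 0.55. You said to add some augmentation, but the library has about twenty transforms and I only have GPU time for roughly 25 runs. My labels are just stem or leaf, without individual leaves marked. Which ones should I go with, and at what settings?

I'd use five: Gaussian jitter, rotation through 360 degrees about the vertical axis, a fresh point subsample every batch, uniform scaling from 0.85 to 1.15, and brightness and contrast changes of about 20%. Apply them on the fly, to training clouds only. Skip transforms that move individual leaves, since those need leaf instance labels. Tilts up to 10 degrees and 10 to 20% point dropout are lower priorities.

Spend your tuning runs on jitter strength. With few clouds carrying colour and normals, realistic noise may do almost nothing, while noise that destroys organ shapes can help substantially, probably by preventing memorisation of positions. That needs checking on potato.

Set aside five plants for testing and make three fixed folds from the other 25, keeping repeat scans of a plant together. Compare six setups on those folds: no augmentation, then the full set with jitter sigma at 0, 2, 4, 8 and 12% of plant height. That takes 18 runs. Use six more to train the baseline and winner on all 25 plants with three seeds each and score them on the test plants, leaving one spare. Where stem F1 differs by only about 0.02, choose the simpler setup.

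Scale plants to unit height, compute normals before jittering and disable noise clipping. Preview a few augmented clouds first, checking that the normals rotate with the points and the jitter is in your coordinates' units, but don't reject a setting for looking ruined. Give every setup enough epochs to level off, as augmented runs converge more slowly.

If nothing helps across the folds, spend the remaining runs on adding Dice loss or sampling more densely, since scarce stem points may be the real limit.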